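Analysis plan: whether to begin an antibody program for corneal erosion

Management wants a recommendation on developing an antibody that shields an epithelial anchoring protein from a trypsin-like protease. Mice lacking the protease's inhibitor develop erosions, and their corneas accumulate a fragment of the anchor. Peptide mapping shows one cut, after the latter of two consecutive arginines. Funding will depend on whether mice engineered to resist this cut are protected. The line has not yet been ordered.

The recommendation depends on the edited anchor still working. Replacing both arginines for safety could produce a null-like cornea that erodes anyway, leading us to abandon a sound target.

We will therefore order glutamine at the mapped arginine only, revisiting its neighbor if inhibitor-deficient corneas still show substantial cleavage. This preference has a narrow evidence base, so the line must qualify in vivo, however normal its expression, localization and dimerization appear.

Homozygotes with the inhibitor intact will be assessed beside wild types, anchor knockouts and protease knockouts for survival, corneal histology and quantified fluorescein uptake. If they resemble anchor knockouts, we will report the target as untested. If they resemble protease knockouts, we will warn that complete shielding could block necessary processing.

Protection will be scored before the allele causes defects of its own, and protection with reduced cleavage will support funding. Otherwise, we will check anchor abundance and delete the protease in the edited disease line. Recovery with no further reduction in cleavage will favor pursuing another action of the protease.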